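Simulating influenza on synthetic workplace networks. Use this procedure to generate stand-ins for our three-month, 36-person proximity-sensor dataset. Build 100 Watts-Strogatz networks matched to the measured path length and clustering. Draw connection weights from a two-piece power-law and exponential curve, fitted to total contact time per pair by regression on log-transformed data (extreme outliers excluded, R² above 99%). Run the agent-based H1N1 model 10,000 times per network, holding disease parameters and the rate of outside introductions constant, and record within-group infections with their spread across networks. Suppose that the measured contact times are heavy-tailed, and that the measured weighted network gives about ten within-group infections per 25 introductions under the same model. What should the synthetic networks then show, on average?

Your comparison depends on whether the stand-ins preserve the contacts that carry infection. Ten infections per 25 introductions is only 0.4 each, so most chains stop immediately. With heavy-tailed contact times, much of that transmission will occur in the few pairs who spend hours together. Matching path length and clustering does little to preserve those pairs.

The fit is therefore my main concern. Excluding extreme outliers removes the very pairs that matter most, and an exponential tail makes comparable weights unlikely to be drawn again. Regression on logs can also give an R² above 99% while missing the largest values severalfold. Transmission saturates in very close pairs, which softens the loss, but if the omitted or underfitted pairs carry a third of transmission, you would lose roughly three of your ten infections. A share that large is plausible here.

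Assigning weights at random also breaks up tight groups and highly connected individuals. That could shift spread either way, but with such short chains it is probably secondary. Neither error will average out over 100 networks.

I would expect the synthetic networks to average fewer than ten within-group infections per 25 introductions, possibly substantially fewer, although the exact shortfall needs a run. Before using them as stand-ins, compare their total contact time and strongest weights with the measured values. Then rerun with the empirical weights, including all genuine outliers, on the same synthetic networks. If the count recovers, the fitted curve was responsible, and any remaining gap points to topology or weight placement.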